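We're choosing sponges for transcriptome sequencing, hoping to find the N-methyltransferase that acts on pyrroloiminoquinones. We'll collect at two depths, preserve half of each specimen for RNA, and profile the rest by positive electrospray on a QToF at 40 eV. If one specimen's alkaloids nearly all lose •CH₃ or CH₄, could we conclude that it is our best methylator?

Between your sponge and your evidence lies a harsh treatment, and whatever such a treatment creates is easily attributed to biology. Protein researchers meet this when heating a membrane protein in SDS produces an aggregate, whose band passes for a form to which the cell has added sugars.

You would be crediting the sponge with methyl groups that may originate in the collision cell. Methyl-free pyrroloiminoquinones can give both of your losses at 40 eV, probably through rearrangement of their shared core. You could spend the sequencing budget on a specimen that hardly methylates at all.

So no, these losses don't demonstrate N-methylation, and there is no established intensity cutoff to rescue them. Group the features by structural class, then look for precursors 14.0157 Da above their unmethylated parents, with core fragments displaced equally. Among makaluvamines, compare m/z 202.0975 with 188.0818. Choose specimens on that evidence, and before sequencing, match at least one compound to an N-methyl standard, such as makaluvamine A, in both retention time and spectrum.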